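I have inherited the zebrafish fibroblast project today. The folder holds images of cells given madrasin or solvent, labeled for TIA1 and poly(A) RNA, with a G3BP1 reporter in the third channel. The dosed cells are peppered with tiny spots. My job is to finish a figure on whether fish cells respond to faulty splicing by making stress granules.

Could these images ever show a decrease? They could not, because the solvent cells start near zero. Yet splicing inhibition should suppress canonical granules. I therefore need both treatments with and without arsenite, starting at 0.25 mM for the last half hour. I'll score positive cells and granule area after several pretreatment times.

I also can't name the spots from these labels. In human cells, madrasin puncta carry all three but lack eIF3b, eIF4B and RPS6, and withstand cycloheximide and ISRIB. I'll take line profiles for each protein, try cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), and blot phosphorylated and total eIF2α. Arsenite granules will be my reference. No single test decides it, since noncanonical granules exist.

Madrasin's spots may not even come from splicing inhibition, so I want pladienolide B and SF3B1 knockdown too, plus thapsigargin as another stressor. The evidence is mostly from one human cancer line, so I must titrate everything in fish cells. For now, my legend will say "stress-like granules".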